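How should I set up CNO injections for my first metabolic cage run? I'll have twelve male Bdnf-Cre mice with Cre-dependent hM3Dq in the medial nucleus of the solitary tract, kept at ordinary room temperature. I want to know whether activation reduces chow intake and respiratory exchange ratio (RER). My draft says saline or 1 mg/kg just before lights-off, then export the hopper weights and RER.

Run a dose series first, and record energy expenditure and body temperature too. With these neurons, doses approaching 1 mg/kg lower both. Your two exports would show a strong effect while hiding a general suppression that may be exaggerating it.

Compare intraperitoneal saline with 0.03, 0.1, 0.3 and 1 mg/kg CNO, watching the first few hours most closely. Add receptor-negative littermates at every dose. If they cool and slow their metabolism similarly, that points to CNO itself. If only the hM3Dq animals do, it points to the neurons.

You want a dose that changes feeding while leaving expenditure and temperature at saline levels. In males at 22 °C, 0.03 mg/kg does this: intake drops, and RER falls less than at high doses but still clearly. Effects that remain there don't require the suppression. Eating less lowers RER anyway, so don't call that fall a direct effect on fuel selection.

Put 0.03 mg/kg in your draft, confirm it in your cohort, and keep all four measurements in the main run.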